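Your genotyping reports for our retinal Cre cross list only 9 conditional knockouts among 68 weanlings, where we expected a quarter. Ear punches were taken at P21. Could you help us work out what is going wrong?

Check the parents first, because 9 of 68 is almost exactly one eighth. That is what Cre-positive flox/+ crossed to flox/+ gives, whereas a quarter requires one parent to be flox/flox. Regenotype the breeders and tabulate every pup genotype by pair. Any true +/+ pup shows that neither parent is flox/flox.

If the parents are right, the other classes should separate the causes. Three roughly equal classes with only knockouts lacking suggest death before P21, since several retinal drivers also act in the brain or elsewhere. Compare birth and weaning counts, then genotype litters at P0, including any dead pups, and at E18.5 if knockouts are already missing. Confirmed lethality calls for a more restricted or inducible driver. For example, the 12-kb promoter Crx-Cre also deletes outside the eye, so if that is your line, try the more restricted 219-kb BAC-Crx-Cre.

An excess of both Cre-positive heterozygotes and Cre-negative flox/flox pups suggests that Cre is linked to your gene. Breeding from a healthy knockout to a flox/flox mate should then give half knockouts. An excess of just one class suggests miscalls, so rerun those samples with known controls and an internal control in the Cre reaction. Add a deleted-allele PCR to catch germline recombination.

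Chance remains possible (p is about 0.03), so count a few more litters before changing drivers.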